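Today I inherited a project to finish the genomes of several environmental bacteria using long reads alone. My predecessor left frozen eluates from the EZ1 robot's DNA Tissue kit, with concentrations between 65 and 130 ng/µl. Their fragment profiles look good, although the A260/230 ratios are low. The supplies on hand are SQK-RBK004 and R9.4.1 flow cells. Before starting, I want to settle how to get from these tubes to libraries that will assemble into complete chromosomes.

My reads will begin with a transposase cutting and tagging DNA in whatever liquid I put in the tube. To supply the nominal 400 ng, I would be adding about 3 to 6 µl of EZ1 buffer. Anything over 2 µl reportedly hampers the preparation, and azide may be why. Volume therefore has to govern my setup.

Every reaction gets 5.5 µl of water and just 2 µl of eluate. Multiplying through, my inputs will run from 130 to 260 ng. Closure is achievable at around 125 ng, so dilution should be all these tubes need.

The purity ratios tempt me to clean everything, but this buffer lowers A260/230 by itself. I will reserve bead exchange into water for any much weaker extract that turns up.

I want 50× or more from each isolate, and will check read lengths too. Since the ceiling is poorly documented, a disappointing barcode should send me to a small series of eluate volumes with a bead-cleaned control before I assume it needed more DNA.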